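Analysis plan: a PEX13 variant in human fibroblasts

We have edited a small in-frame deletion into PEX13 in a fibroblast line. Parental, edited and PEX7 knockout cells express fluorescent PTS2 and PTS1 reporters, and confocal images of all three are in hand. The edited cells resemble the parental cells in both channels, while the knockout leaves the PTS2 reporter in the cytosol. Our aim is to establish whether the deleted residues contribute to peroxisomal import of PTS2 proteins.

The usual analysis would compare peroxisome-to-cytosol ratios in these images and stop, but it could miss a real defect. PEX7 is reused, and a surplus can sustain delivery even if much of it becomes stranded.

Our primary comparison will therefore be between edited and parental cells after partial PEX7 knockdown. We will aim initially for a tenth of native protein, verify similar levels by immunoblot, and weaken the knockdown if parental import suffers. This calibration is essential because the approach has only limited support, from yeast.

We will measure both reporters at both PEX7 levels. A PTS2 gap that opens on knockdown, with PTS1 unaffected, will mean that the residues are required when PEX7 is limiting. Loss of both will suggest a general defect.

Because knockdown cannot separate poor entry from poor return, we will also compare organelle-pellet PEX7 with total PEX7 in untreated cells. Enrichment in the edited line will suggest failed return, without proving that PEX7 is inside. Until these tests are done, the role of the residues will be reported as open.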